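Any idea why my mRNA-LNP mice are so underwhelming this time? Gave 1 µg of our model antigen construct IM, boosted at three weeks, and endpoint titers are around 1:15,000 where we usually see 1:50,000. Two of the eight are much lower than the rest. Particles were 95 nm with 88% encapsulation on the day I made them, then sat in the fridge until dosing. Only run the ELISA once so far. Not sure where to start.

My best bet is that the particles lost potency in the fridge, with a couple of poor injections on top. But repeat the ELISA first, because threefold is only one or two dilution steps. Run all eight beside stored serum from a good cohort, bled at the same time point. If the old serum also reads low, it's the assay, so replace the coating antigen and secondary.

If the gap holds, I'd consider these in order:

- Storage could have lowered the whole group, especially if the boost came from the same tube three weeks later. Repeat DLS and RiboGreen on any leftovers. Larger particles or lower encapsulation would be telling, but mRNA can degrade while both look fine. The better test is to compare expression from stored and fresh particles in HEK293T cells overnight.

- The two low mice may have had leaky or misplaced injections. Check whether the other six are near your usual geometric mean, since that could explain everything, but keep all eight in the reported data. Next time, use an insulin syringe and 30 to 50 µL in the thigh under brief isoflurane, pausing before you withdraw.

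- The RNA or dose may have been off from the start. Your size and encapsulation are fine, but they say nothing about RNA integrity or capping. Run the stock on a Bioanalyzer or denaturing gel, and confirm that 1 µg meant encapsulated RNA measured after the final filtration. If fresh particles also express poorly, remake the RNA and try fresh ionizable lipid.

For the next run, formulate within a few days of each dose, or freeze single-use aliquots at minus 80 in Tris with about 10% sucrose and check one after thawing. A bleed just before the boost will show which dose underperformed.

If you only need good serum from these mice, a third dose of fresh material should lift them, protocol permitting. For comparison with earlier cohorts, I'd repeat the group.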